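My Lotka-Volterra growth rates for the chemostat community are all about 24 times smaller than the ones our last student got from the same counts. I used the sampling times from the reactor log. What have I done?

You've almost certainly used time in hours where the last student used days. A rate of 0.05 per hour is 1.2 per day, so both fits may be right.

Check two consecutive samples in the time column that actually goes into each fit. If samples taken a day apart differ by 24 in yours and 1 in theirs, that settles it. If the log holds timestamps, look at how your script subtracts them, since R's difftime, for example, chooses its own units unless you specify them.

To match their results, divide your elapsed times by 24 and refit, or just multiply your growth rates by 24. The interaction coefficients need the same conversion, and should currently be off by the same factor if you both scaled the counts alike. A ratio that isn't exactly 24 could come from your using logged times where they used whole days, or from different regularisation.

If both columns turn out to be in hours, check whether their script ever divides by the interval. With daily sampling, treating each sample as one step gives rates per day too.

Keep the dilution rate in the same units as well. Unless your model has a separate washout term, the fitted rate is growth minus dilution, so add the dilution rate back before comparing with batch cultures.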